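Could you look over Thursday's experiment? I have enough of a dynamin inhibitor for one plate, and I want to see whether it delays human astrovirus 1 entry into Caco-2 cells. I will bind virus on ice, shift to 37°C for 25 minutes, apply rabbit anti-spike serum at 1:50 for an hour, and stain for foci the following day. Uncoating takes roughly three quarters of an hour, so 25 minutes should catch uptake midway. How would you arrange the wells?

Your interval comes from uncoating, but your stopping reagent is a polyclonal serum. With that reagent, expect half the virus to escape neutralization only after about two hours, even though uptake physically precedes genome release. At 25 minutes, your controls may have too few foci to show any inhibition.

Save the inhibitor and calibrate with vehicle first. Warm for 0, 30, 60, 120, 180 and 240 minutes before adding serum, keeping its dilution, exposure time and temperature fixed. The zero-minute wells should be almost blank. If they are not, suspect incomplete neutralization or premature warming. Divide each count by the count in matching serum-free wells, and interpolate the time at which the ratio reaches 0.5. Extend the series if counts are still climbing, or sample earlier if 30 minutes is already past halfway.

At that time, test vehicle and inhibitor, each with and without serum, in replicate. Delayed entry will lower the inhibitor's ratio. If you cannot calibrate before Thursday, warm for two hours, treating that as a starting estimate with limited evidence behind it.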